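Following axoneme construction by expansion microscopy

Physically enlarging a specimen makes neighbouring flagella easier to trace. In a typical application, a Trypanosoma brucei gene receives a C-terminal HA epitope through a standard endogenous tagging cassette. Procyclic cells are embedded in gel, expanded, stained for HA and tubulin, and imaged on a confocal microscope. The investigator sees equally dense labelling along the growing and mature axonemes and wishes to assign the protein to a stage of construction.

Better resolution cannot establish that a fusion keeps native timing. C-terminal tagging can preserve axonemal position yet remove enrichment in mature flagella, possibly by disturbing binding partners or replacing the regulatory 3′ untranslated region. Even small epitope cassettes replace that region.

Because evidence is limited, test each protein individually. Prepare an N-terminal HA line retaining the region, and process both lines identically. Divide growing by mature axoneme intensity, each background-subtracted and per unit length. Assign incorporation to assembly if both ratios approach one, and resolve discrepancies with a protein-specific antibody in wild-type cells.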